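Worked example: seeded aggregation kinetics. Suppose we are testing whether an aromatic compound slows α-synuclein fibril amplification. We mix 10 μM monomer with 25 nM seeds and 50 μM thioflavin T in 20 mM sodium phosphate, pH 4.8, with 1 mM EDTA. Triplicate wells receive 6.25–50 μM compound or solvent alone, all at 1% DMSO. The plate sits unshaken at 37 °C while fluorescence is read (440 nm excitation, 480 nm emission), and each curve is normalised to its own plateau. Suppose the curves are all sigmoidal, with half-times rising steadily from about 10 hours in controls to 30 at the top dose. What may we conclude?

Thioflavin T fluoresces when bound to fibrils, so its signal tracks fibril mass. At pH 4.8, with few seeds and no shaking, fibrils multiply mainly by secondary nucleation on existing fibril surfaces and then elongate, producing a sigmoidal curve.

An aromatic compound might absorb the light, quench the dye or compete for its binding sites. At a fixed dose, however, these effects reduce the signal by a roughly constant factor, which cancels when each curve is normalised to its own plateau. A curve that is half as bright still reaches its midpoint at the same time. To mimic a 20-hour delay, the interference would have to change greatly during the run, and with compound far in excess of fibril binding sites over most of the dose range, that is unlikely. DMSO is also matched throughout.

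We may conclude that the compound slows seeded fibril amplification in a dose-dependent way, roughly tripling the half-time at 50 μM. Whether it acts on secondary nucleation, elongation or both is a separate question, which a heavily seeded elongation assay would help answer.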